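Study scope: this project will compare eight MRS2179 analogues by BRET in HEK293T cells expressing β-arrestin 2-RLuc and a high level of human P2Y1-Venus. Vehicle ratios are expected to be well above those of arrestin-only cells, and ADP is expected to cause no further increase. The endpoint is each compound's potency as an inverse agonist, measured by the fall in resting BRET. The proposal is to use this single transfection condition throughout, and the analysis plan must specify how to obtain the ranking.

Retain high receptor expression for every plate. Abundant P2Y1 recruits arrestin before ligand addition, which calls for less receptor when the aim is to detect an agonist. Here the endpoint is inverse agonism, which needs that raised baseline, and reducing expression would remove the response being measured. We will confirm the baseline against arrestin-only cells, read BRET 15 minutes after compound addition, and subtract vehicle values. Each plate will include 10 µM MRS2179 as a reference. We will fit concentration-response curves to the decreases and rank the analogues by potency.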